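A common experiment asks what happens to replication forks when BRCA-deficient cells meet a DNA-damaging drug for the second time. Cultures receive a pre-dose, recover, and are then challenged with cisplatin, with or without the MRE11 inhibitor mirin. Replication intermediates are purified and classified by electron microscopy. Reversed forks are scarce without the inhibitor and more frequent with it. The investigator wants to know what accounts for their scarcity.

A reversed fork is counted only if it forms and survives until harvest. Roughly,

observed reversal = F × S,

where F is the fraction of forks that reverse and S is the fraction of those that persist. Degradation lowers S. PRIMPOL repriming, which a pre-dose can increase, lowers F by restarting synthesis downstream and leaving a gap.

Reading mirin rescue as degradation assumes that mirin changes only S. However, MRE11 also acts on the gap-forming pathway. Mirin suppresses detectable gaps and may send forks toward reversal, raising F. Either cause of scarcity could therefore give a rescue, and each factor needs its own measurement.

1. Probe S with DNA fibers under matching treatments. Give IdU for 20 minutes, then CldU plus cisplatin for 60 minutes, and measure IdU tracts on two-color fibers. In deficient cells, challenge alone should shorten them by about a third, and mirin should prevent this.

2. Probe F where reversed forks are already protected. Score reversal without mirin in isogenic BRCA-proficient cells alongside the deficient cells, comparing challenge alone with pre-dose plus challenge. Replicate well, since proficient cells adapt more weakly.

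3. Look for the competing product. Count internal daughter-arm gaps in every sample, excluding junction gaps, and confirm them by S1 nuclease shortening of fibers.

4. Manipulate the competition. PRIMPOL depletion should restore degradation in pre-dosed deficient cells, while overexpression in proficient cells should add gaps and reduce reversal.

If mirin rescues both short tracts and low reversal, degradation is supported. Intact tracts, extra gaps and reduced reversal in protected cells point to low F, regardless of rescue.

Fibers miss short resection, so they exclude only extensive degradation. The evidence covers few cell lines, and redirection remains a hypothesis, since mirin might simply keep gaps too small to see.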